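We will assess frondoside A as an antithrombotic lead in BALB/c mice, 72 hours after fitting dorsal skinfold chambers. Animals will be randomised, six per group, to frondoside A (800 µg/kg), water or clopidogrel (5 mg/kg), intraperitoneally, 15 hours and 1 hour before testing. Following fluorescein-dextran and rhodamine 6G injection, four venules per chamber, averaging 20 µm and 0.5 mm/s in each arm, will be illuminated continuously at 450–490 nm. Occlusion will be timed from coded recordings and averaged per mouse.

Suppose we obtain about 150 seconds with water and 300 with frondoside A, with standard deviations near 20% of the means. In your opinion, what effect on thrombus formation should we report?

Report that frondoside A delayed photochemically induced thrombus formation, roughly doubling the time to venular occlusion from 150 to 300 seconds.

The difference is large relative to the scatter. With standard deviations of about 30 and 60 seconds and six mice per group, the 150-second delay has a standard error near 27 seconds. That gives a rough 95% confidence interval of 85 to 215 seconds and a p-value of about 0.001. Averaging the four venules per mouse correctly makes the animal the unit of analysis, while randomisation and coded recordings protect against allocation and scoring bias.

Occlusion time also depends on vessel width and flow, so a drug that dilated venules or changed their perfusion could appear antithrombotic. To account for a doubling, however, the groups would have to differ substantially before illumination. Here each arm averages 20 µm and 0.5 mm/s, corresponding to the same estimated wall shear rate of roughly 200 per second. Baseline haemodynamics therefore do not explain the delay.

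Present the individual mouse means, the matched diameters and velocities, and the clopidogrel result as the reference treatment. Suitable wording would be: “Frondoside A (800 µg/kg intraperitoneally, 15 hours and 1 hour before injury) prolonged venular occlusion time approximately twofold compared with vehicle in BALB/c mice.” This is an antithrombotic effect in vivo and supports pursuing the compound as a lead.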